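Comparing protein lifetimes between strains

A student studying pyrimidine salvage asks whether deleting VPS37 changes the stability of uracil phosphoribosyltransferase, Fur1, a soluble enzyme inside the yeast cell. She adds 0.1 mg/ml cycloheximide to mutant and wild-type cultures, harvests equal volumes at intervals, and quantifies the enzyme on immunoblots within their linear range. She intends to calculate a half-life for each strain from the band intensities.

The standard chase suits this question. Cycloheximide can conceal a sorting mutant's phenotype when that phenotype depends on an endocytosed permease, such as Fur4, returning to the plasma membrane, because the drug blocks that return. Fur1 is soluble and does not travel that route.

Normalize each band to a stable loading control and to time zero. Fit the natural logarithm against time, take k as the negative slope, and calculate the half-life as ln(2)/k. If little protein disappears, report that the half-life exceeds the length of the chase.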